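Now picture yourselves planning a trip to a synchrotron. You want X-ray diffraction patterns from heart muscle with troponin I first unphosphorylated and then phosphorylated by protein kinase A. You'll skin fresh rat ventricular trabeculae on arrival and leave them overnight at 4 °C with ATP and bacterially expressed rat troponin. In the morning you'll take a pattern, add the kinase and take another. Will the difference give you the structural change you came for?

It may give you only part of it. You've changed the instrument, but you've prepared the muscle just as you would for force measurements, and that preparation takes troponin I only halfway down, to about 0.9 phosphates per molecule. Nothing in the diffraction pattern will announce that.

So rehearse at home. Save muscle before exchange, after exchange and after a pretend beamline session, and run it beside your recombinant protein on a Phos-tag troponin I blot. Count the one-phosphate band once and the two-phosphate band twice, then divide by the sum of all three bands, including the unphosphorylated one. If exchange brings that number low and it stays there, you need nothing more.

Otherwise, pack lambda phosphatase. After exchange, rinse three times in rigor buffer, then three times with the EGTA replaced by 1 mM manganese chloride. Add 3,000 units per milliliter for an hour at room temperature, and finish with three ten-minute relaxing washes. Myosin-binding protein C loses phosphate too, so describe your result as the whole myofilament's response.

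Take your first pattern right away, save kinase-free companions for another blot, and compare each kinase pattern with the same trabecula's dephosphorylated one.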